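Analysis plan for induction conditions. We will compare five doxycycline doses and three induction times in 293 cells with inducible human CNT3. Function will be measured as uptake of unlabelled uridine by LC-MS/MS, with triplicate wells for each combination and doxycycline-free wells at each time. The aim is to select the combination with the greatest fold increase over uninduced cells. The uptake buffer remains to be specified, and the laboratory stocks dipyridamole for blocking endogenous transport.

Uptake conditions. All wells will receive 10 µM uridine and 50 nM nitrobenzylthioinosine (NBMPR) together, for 10 minutes at 37 °C. Should NBMPR be unavailable, the whole series will be run without inhibitor, which gives almost as wide a ratio.

Justification. Dipyridamole at 5 µM inflates the baseline against which induction is scored. In this system it increases the uninduced signal nearly fourfold and the induced signal about twofold, so fold induction drops by half even as the peaks grow. Good induction conditions could then look mediocre. NBMPR, a selective ENT1 blocker, increases the induced signal and keeps controls near their inhibitor-free level.

Calculation. For each dose and time, the mean induced signal will be divided by the mean of the time-matched uninduced wells. Both means and their scatter will be reported beside the ratio, so that any movement in the baseline is visible. Well-induced cells are expected to reach a little over twentyfold.

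Selection. Combinations will be ranked by this ratio, and the highest will be adopted for routine use.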